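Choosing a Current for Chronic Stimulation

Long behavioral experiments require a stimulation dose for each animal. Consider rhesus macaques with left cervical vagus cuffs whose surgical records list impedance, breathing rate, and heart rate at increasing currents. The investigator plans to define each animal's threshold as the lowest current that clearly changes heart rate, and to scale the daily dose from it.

Such a threshold may reflect the wrong nerve. The sympathetic trunk can adjoin or fuse with the rhesus vagus, and cuffing both may accelerate the heart. Exclude it at implantation, delicately opening any common epineurium while preserving fascicles.

Verify placement with 30-second trains during spontaneous breathing under propofol. Require repeatable respiratory slowing beyond 20%, expecting minimal cardiac change. Tachycardia, although only suggestive, calls for inspection, reseating, and retesting before dose selection. Reassess thresholds awake after about two weeks, looking for reduced expired carbon dioxide with 10-second trains and stopping at discomfort.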